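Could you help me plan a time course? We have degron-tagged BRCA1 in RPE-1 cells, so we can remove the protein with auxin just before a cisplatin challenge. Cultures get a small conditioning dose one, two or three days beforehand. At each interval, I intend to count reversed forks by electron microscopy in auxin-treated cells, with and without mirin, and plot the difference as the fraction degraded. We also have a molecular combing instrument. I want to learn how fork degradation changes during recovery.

That difference will not isolate degradation. Conditioning can elevate PRIMPOL repriming, and mirin also suppresses the detectable gaps this leaves. It may even shift those forks into reversal, though that remains hypothetical. Your curve could stay high while degradation disappears.

1. Build the degradation curve by combing. At each interval, pulse IdU for 20 minutes, then CldU with cisplatin for 60 minutes, and measure IdU on dual-labeled molecules. Include unchallenged and mirin controls. Unconditioned, auxin-treated cells should show mirin-sensitive shortening of around 30%.

2. Pick the interval with least shortening for microscopy. Compare conditioned and unconditioned cultures, with and without auxin, all challenged and none given mirin. The auxin-free pair is crucial because its reversed forks should persist, so verify by combing that tagged BRCA1 still protects them. Replicate enough to see a modest decline.

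3. Count daughter-arm gaps away from the junction, and confirm them with S1 nuclease.

Full-length tracts despite auxin, extra gaps and reduced reversal without auxin indicate that conditioning suppresses formation. Shortening that mirin prevents indicates continuing degradation. Combing will overlook short resection.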